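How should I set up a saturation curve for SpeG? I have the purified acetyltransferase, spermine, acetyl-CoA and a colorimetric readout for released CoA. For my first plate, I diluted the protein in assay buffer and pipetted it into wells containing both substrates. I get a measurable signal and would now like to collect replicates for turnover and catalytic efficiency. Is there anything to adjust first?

Best answer: SpeG rates can depend on what the enzyme met before the reaction, because polyamine also binds an allosteric site between subunits. Include spermine in every enzyme dilution, pre-incubate at each test concentration until longer waits stop changing the rate, and add acetyl-CoA last. Starting from plain buffer can understate efficiency roughly a thousandfold and make an otherwise hyperbolic spermine curve sigmoidal. Other assay conditions may contribute to that gap, and homologs may differ, so run both orders of addition with everything else matched.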